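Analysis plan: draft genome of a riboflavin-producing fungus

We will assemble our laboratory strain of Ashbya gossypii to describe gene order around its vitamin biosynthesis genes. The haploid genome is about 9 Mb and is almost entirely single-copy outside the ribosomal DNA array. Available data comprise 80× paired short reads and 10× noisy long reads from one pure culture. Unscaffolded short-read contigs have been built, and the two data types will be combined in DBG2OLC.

We will supply the full contig set. Selecting contigs by depth and length is worthwhile in repeat-rich genomes, where collapsed repeats act as false anchors between unrelated long reads and can shorten and fragment the assembly. This genome has almost no dispersed repeats to create such links, so we expect little benefit from that step. Assembly will proceed normally with chimera removal enabled, followed by consensus using the same contigs and polishing with short reads. We will assess BUSCO recovery, proper pairing and evenness of depth before interpreting gene order.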